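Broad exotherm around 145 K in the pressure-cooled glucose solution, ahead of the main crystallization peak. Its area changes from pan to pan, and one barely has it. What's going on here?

My best bet is that you are seeing the high-density glass made under pressure expand, either through the solution's version of the HDA to LDA transition or, especially if it is concentrated, by ordinary relaxation. Both can give a broad exotherm near 145 K. The area most likely varies because some pieces warmed and partly converted before the scan, and the nearly flat pan warmed most. A small chip needs only seconds out of nitrogen. Load and close the pans under liquid nitrogen with precooled tools, and transfer them quickly into a cell already at 100 K or below.

The next candidate is an uneven pellet. If parts crystallized during pressure cooling, each pan holds a different amount of glass, and any high-pressure ice can add its own exotherm in this range. Faster cooling, a smaller volume or an emulsion should help. Also cool fully to 77 K before releasing the pressure, or conversion can begin in the press.

Uncertain sample mass could contribute too, since frost and trapped nitrogen make cold loading imprecise. Reweigh the sealed pans afterwards and use consistent integration limits.

The quickest way to separate these is to compare both exotherms with the final melting peak in your existing scans. If only the 145 K feature shrinks, suspect premature warming. If crystallization shrinks too, suspect ice that was already there. If all three scale together, it is just sample mass.

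To check the assignment, heat a fresh pan to just past the bump, cool it before crystallization starts, and rescan. The bump should be gone and the main peak intact. Relaxation would also pass that test, and can shift the X-ray halo nearly as far. If you need to tell them apart, repeat with a pressure-annealed sample. A separate, lower glass transition in the first scan supports HDA to LDA, while the same large step in both scans suggests relaxation. This may not hold for every solute or preparation, so cross-check by cryo-XRD, looking for coexisting halos near 30° and 25° (Cu Kα) without Bragg peaks. Meanwhile, treat your largest reproducible area as a lower bound and avoid averaging in the weak pans.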